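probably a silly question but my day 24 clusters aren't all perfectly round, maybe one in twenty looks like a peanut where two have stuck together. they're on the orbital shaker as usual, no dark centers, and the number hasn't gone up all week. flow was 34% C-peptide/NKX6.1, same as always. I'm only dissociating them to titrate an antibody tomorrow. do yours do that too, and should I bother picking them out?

That's normal, and I wouldn't pick them out. Clusters on an orbital shaker occasionally touch and fuse, and one in twenty, with a stable count, no dark centers and your usual 34%, describes a healthy culture. Once dissociated, the peanuts will be as good for a titration as the round ones.

Tomorrow, use your normal dissociation. If a few larger pieces linger, pipette gently and let a 35 to 40 µm strainer catch them, so you don't overdigest everything else. For the titration, try five or six twofold dilutions spanning the suggested concentration, with the same cell number and staining volume in every tube. Include an unstained tube, a secondary-only tube if relevant, and a viability dye (a fixable one, added before fixation, for an intracellular target). Choose the lowest concentration that still gives the best separation between positive and negative cells.

Fusion would only deserve attention if it started climbing or you saw large clumps with dark centers. In that case, check the shaker speed and medium volume first.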